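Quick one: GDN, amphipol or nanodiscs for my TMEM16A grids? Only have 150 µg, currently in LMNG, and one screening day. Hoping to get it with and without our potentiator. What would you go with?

I'd go with GDN. It has worked well for TMEM16A, including ligand complexes, and the exchange takes just one column. With 150 µg, a failed reconstitution could cost you the whole experiment.

Keep about 30 µg in LMNG as a backup. Run the rest over a small column, such as a Superose 6 Increase 5/150 or 3.2/300, in your usual buffer with 0.01 to 0.02% GDN. LMNG leaves slowly, but incomplete exchange is fine if the peak is symmetric. Concentrate to about 2 to 3 mg/mL with a 100 kDa cutoff. At 50% recovery, you'll have 20 to 30 µL, enough for roughly eight grids at 2.5 µL each.

Split that batch, keeping calcium and DMSO identical. Potentiators generally need calcium-bound channel, so use saturating calcium if the binding site is the goal, or a submaximal level from your recordings if you want to see a conformational shift. Add compound after concentrating, at around 50 to 100 µM if soluble, with DMSO at or below 0.5 to 1%. You need that excess because you'll have roughly 20 µM subunits, and micelles soak up hydrophobic compounds. Incubate for 30 minutes on ice and spin before freezing.

Freeze three or four grids per condition on glow-discharged 1.2/1.3 holey gold, varying blot time, plus two from the LMNG backup. Screen the potentiator grids first, and collect a few hundred movies for live 2D classification to catch preferred orientation early. If the holes are empty, try graphene oxide or thin carbon at about a tenth of the concentration, so hold back a few microliters.

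Nanodiscs are the better choice next time if the compound seems to need lipid or you see no bound density, ideally with 500 µg or more to optimize. I'd only try amphipol if detergent keeps ruining the ice.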